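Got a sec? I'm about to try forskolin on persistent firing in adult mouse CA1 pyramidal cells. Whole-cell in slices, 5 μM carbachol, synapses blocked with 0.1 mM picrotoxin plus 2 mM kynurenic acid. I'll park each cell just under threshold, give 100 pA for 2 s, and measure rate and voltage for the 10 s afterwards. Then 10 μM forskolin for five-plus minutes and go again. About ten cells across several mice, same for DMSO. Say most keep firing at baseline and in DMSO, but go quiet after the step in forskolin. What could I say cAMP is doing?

Let's draw the chain. The step evokes spikes, calcium enters, and with muscarinic receptors active, a cation current holds the cell depolarised and keeps it firing. Forskolin stimulates adenylyl cyclase, so we want to know where raising cAMP could break that chain.

Could we simply be weakening the trigger? More cAMP can increase the h-current and lower input resistance, so 100 pA might evoke fewer spikes. But to silence most cells that way, we'd need to lose a substantial part of a two-second train, and we're starting just under threshold each time. In CA1, cAMP also suppresses the slow afterhyperpolarisation and spike adaptation, which tends to preserve or increase spiking. So a failed trigger is unlikely, and the spike counts during the step are already in our traces to confirm that. We just need to restore the same pre-step voltage in forskolin.

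Could the response be running down? Our DMSO cells keep firing over the same interval, which deals with both time and solvent.

Finally, could forskolin be acting without cAMP? It can block some potassium channels directly, but that is generally more prominent at higher concentrations and would tend to increase excitability. At 10 µM, cyclase activation is much the likelier explanation. Inactive 1,9-dideoxyforskolin or a cAMP analogue would tighten the attribution later.

So we can say that forskolin suppresses cholinergic persistent firing in CA1 pyramidal cells, supporting the reading that raised cAMP inhibits it, without needing fast glutamatergic or GABA-A transmission. If the step still drives a normal train while the depolarisation afterwards shrinks, we can place the effect on the processes that sustain firing. We haven't yet shown that PKA or a particular channel, such as TRPC, is responsible, but the experiment is worth running as planned.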